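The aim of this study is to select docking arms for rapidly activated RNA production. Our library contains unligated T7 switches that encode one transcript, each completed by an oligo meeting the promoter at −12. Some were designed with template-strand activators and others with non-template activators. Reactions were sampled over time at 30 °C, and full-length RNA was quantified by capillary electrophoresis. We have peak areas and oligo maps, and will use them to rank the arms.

We will first group switches by which strand is nicked, then rank early RNA accumulation slopes within each group. A non-template nick at −12 is expected to cut the rate by about half, whereas a template nick leaves it near intact, so pooling would blame arms for a strand effect. Because that factor is loosely established, we will not apply it as a correction. Leading arms will be retested in both layouts beside an intact promoter, using one enzyme batch. Final fast designs will keep the non-template strand continuous.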